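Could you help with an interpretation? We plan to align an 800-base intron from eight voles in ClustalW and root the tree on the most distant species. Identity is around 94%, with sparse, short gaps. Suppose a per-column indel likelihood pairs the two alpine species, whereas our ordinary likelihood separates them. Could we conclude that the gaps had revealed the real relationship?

Consider where the additional evidence would come from: software decides where those gaps go. When a method trusts reconstructed data, it can disagree with a simpler method merely by taking reconstruction errors more seriously.

ClustalW sometimes merges unrelated bases into a column, for which the indel model must then supply a false ancestry. Your alpine pair could arise that way, suggesting a single move into the mountains without good grounds.

You couldn't conclude that it was real. At 94% identity, alignment error can already cost the indel model all its topological lead and put it slightly behind, even while it retains an advantage on scores involving branch lengths. Present the tree with gaps treated as missing as your main estimate. Its expected edge is too slight to decide a single dataset, so report the alpine relationship as unresolved and sensitive to gap treatment.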